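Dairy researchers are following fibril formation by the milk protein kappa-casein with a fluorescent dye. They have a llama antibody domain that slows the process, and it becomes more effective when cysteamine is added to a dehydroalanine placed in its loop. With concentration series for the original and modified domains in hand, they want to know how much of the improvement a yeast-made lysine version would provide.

Most people would first match charge and size, and conclude that lysine keeps nearly everything. Yet the measured sample differs from the original in several ways. It has a new side chain, it has been exposed to reagents, and it has passed through a planar intermediate that leaves mixed D and L residues and possibly an altered loop.

Let P, K, T and C be the log potencies of the parent, lysine variant, chemically treated lysine variant and cysteamine adduct. The observed gain splits as follows:

C − P = (K − P) + (T − K) + (C − T).

The first term is what encoding delivers, the second comes from treatment alone, and the third requires the actual adduct. Existing data give only the sum. The first term could be zero or negative, and treating the lysine protein need not recover anything.

Obtain each term by assaying all four proteins in one dilution series. Too little is known to predict the split or its structural cause, so count on no encoded gain. Move to the lysine version only if it reproduces the adduct's concentration dependence and kinetic mechanism.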